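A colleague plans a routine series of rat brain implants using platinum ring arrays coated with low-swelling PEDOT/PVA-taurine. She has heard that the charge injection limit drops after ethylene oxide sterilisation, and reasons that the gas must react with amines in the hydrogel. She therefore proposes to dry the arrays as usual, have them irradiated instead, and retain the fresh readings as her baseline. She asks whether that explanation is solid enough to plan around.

Readings taken before and after sterilisation differ by more than gas exposure, because the arrays have also been dried, aged, handled and previously tested. The drop itself is real for this coating in saline with 100 microsecond pulses. Reaction with amines is one possible cause, but drying or incomplete rehydration could instead be slowing ion movement. Her plan keeps the drying and adds a treatment that needs its own check, so it cannot justify using fresh readings.

Fortunately, a sound baseline does not depend on knowing the cause. She should begin with a 24-hour soak in buffered saline and record the limit, impedance and charge storage capacity. The limit comes from charge-balanced biphasic pulses at 100 microseconds per phase, increased until the voltage at the close of the cathodic phase, less access voltage, is −0.6 V against Ag/AgCl. It equals that current times the phase width, per unit geometric area.

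She should then dry for at least 24 hours, sterilise, aerate after any gas treatment, soak for 24 hours again and remeasure. Site averages give an after-to-before ratio for each array. The pulse test is indispensable, since storage capacity initially fails to show the drop. Polarisation also needs rechecking after implantation, as saline does not establish tissue limits.

A further experiment is worthwhile only if she wants to win back the lost performance. For that, she would dry a measured batch equally, expose half to ethylene oxide, and retest both halves after a short soak and a 24-hour soak. Improvement with soaking would point to rehydration. A persistent loss confined to the gassed half would point to sterilisation, and one in both halves to drying or retesting.

The implants need not wait for that. She should keep her usual steriliser and take her baseline from the sterilised, rehydrated arrays.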